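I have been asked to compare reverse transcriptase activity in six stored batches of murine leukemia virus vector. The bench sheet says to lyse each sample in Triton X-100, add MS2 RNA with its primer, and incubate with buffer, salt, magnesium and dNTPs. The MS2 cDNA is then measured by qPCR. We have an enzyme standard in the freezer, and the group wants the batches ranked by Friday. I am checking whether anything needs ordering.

The usual mix supplies dNTPs as its only nucleotides, which falls short when melittin-permeabilized MLV must copy its own genome inside the core. For that reaction I would want IP6 plus millimolar ribonucleotides, such as 6.7 mM ATP, because stabilizing the core is not sufficient.

Here, though, Triton releases the enzyme, and the template is MS2 RNA that I supply. Nothing I am measuring depends on a working core. I therefore need neither ribonucleotides nor IP6, and I will follow the sheet as written.

I will lyse equal volumes of the six batches, prepare a few dilutions of each, and run them in replicate alongside a dilution series of the enzyme standard. A lysis buffer blank and a reaction without MS2 RNA will reveal background. Then I will plot Cq against the logarithm of standard activity, read off the samples that fall within the linear range, and multiply by their dilution factors. Those values give the ranking, and there is nothing to order.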